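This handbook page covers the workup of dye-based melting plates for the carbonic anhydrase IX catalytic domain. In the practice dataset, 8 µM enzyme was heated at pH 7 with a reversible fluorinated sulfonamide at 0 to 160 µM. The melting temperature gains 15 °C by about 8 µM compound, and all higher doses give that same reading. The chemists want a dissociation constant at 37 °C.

1. Measure active enzyme and fill in doses from 4 to 16 µM, because the answer depends on locating 1:1 saturation.
2. If Tm flattens there, force the model through the ligand-free value, T₀, and the first saturated point only. Equilibrium predicts a continued rise, so including the plateau can make binding look tenfold weaker or worse. Slow dissociation is the suspected cause.
3. Account for ligand depletion, since the enzyme binds much of the dose. With total ligand Lt and protein Pt, in molar units and kelvin, solve:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

   Ku(T) = exp(−{ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]}/RT)

   Kd(310) = Kd(Tm) exp[(ΔHb/R)(1/310 − 1/Tm)]

   Fix the unfolding parameters ΔHu and ΔCp and binding enthalpy ΔHb.
4. Repeat at pH 5, with its own unfolding parameters, because this lightly tested remedy needs checking where binding is weaker.
5. Remove protonation effects using the sulfonamide and zinc-bound water pKa values:

   Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

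   Mark the estimate unconfirmed unless both intrinsic constants agree within about twofold, the assay's uncertainty.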